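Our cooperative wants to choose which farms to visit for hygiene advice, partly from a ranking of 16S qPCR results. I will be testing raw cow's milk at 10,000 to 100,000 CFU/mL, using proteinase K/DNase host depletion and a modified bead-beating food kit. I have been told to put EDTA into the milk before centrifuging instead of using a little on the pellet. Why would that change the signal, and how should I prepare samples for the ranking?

The effect is clear, but its cause is unsettled. In your kind of workflow, a tenfold larger EDTA dose in the whole milk gives a Ct almost two cycles lower than a short pellet treatment.

We do know that EDTA breaks up casein micelles by capturing their calcium. One possibility is that less casein then sediments to get in the way of proteinase K. Another is that more EDTA simply has longer to act, in which case a more thorough pellet treatment might match it. Nor does the earlier Ct tell you whether you have more bacterial DNA, better amplification or both.

For your ranking, the consequence is that mixing preparations would make some farms look several times worse than others with equivalent milk. Build it entirely from samples prepared one way.

For every farm, combine 45 mL milk with 3.0 mL of 0.5 M EDTA at pH 8.0 and 2.0 mL TE. Then centrifuge for 20 minutes at 13,000 × g and 4 °C, discard the fat, deplete and extract the pellet, and rank those Ct values.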